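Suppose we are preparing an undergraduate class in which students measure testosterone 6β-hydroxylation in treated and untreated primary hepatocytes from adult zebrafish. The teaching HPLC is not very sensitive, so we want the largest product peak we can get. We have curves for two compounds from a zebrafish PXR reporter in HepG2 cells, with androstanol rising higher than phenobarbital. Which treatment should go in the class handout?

Approximate each curve as response = baseline + Emax × C/(EC50 + C), where C is concentration, EC50 is the midpoint and Emax is the greatest increase.

For these compounds, EC50 roughly carries over from reporter to hepatocytes. At high C, however, peak size depends on Emax, whose order does not carry over: phenobarbital yields around twice androstanol's hydroxylation.

Emax must therefore come from hepatocytes. Treat them for 48 hours, taking androstanol to about 200 μM and phenobarbital, whose midpoint is near 0.9 mM, to about 3 mM. Put the treatment with the highest activity in the handout.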